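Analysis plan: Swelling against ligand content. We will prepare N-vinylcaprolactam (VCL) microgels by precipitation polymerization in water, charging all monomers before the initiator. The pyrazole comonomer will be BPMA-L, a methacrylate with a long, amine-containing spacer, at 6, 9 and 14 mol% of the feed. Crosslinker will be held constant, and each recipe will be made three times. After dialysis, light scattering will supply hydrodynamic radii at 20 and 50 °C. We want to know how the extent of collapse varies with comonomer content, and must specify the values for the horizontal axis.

The horizontal axis will show the feed values of 6, 9 and 14 mol%.

That choice rests on the identity of the comonomer. When methacrylamides with pyrazoles on a short spacer are polymerized with VCL by this aqueous batch process, the particles contain up to about twice the intended share, and at 15 mol% feed the worst cases contain no VCL. A series of that kind needs its composition measured by proton NMR against an internal standard. Ours uses the long-spacer methacrylate BPMA-L, which enters VCL particles in about its feed proportion from 5 to 15 mol%. This holds whether the spacer or the polymerizable group accounts for the difference, and all three recipes lie within that range.

For each preparation, we will divide the radius at 20 °C by the radius at 50 °C and cube the result to obtain a volume swelling ratio. We will then calculate the mean and standard deviation for each recipe and plot them directly against the feed percentage.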